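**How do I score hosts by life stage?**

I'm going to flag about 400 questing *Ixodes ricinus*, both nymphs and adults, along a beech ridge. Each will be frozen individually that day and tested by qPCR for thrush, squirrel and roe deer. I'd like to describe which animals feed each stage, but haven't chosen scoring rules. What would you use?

**Top answer**

Same-day freezing takes care of decay in storage. The harder part is attributing a marker to one of two adjoining sources, since markers that cross the divide blur them together. A fluorescent reporter leaking between root cells, for example, makes a silent neighbour look active.

Your divide is the molt, and DNA crossing it would make larval hosts look like nymphal ones.

That can happen: the larval meal can remain detectable after two molts, even when the nymphal meal is missed. Use nymphs for larval hosts. Score adults as "either meal", keeping both hosts in doubles when controls are clean and cross-reaction is excluded. Assay in triplicate, and count each host once per tick. Not every lab finds this carryover, so check with adults of known feeding history. For nymphal hosts, collect nymphs off animals.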